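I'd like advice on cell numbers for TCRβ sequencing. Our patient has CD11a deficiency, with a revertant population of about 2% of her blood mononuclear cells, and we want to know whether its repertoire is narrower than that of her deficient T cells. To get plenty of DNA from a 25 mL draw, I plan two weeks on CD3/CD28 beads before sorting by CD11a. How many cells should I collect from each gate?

A repertoire measured after culture reflects each clone's starting abundance multiplied by its growth. Her deficient cells will proliferate normally on beads. Her revertants may well not, although the support for that is only anecdotal. Conventionally expanded lines do end up without detectable LFA-1, even from patients like her, so your positive gate could be empty.

Sort on the day of the draw instead. Stain for CD11a, CD3, CD4, CD8 and memory markers, and collect all the positive T cells. Because revertants are memory cells, collect negative memory cells of the same subsets for comparison. Twenty million mononuclear cells would contain about 400,000 revertants before sorting losses, enough for a low-input library. Confirm the *ITGAL* change from the same DNA, and compare diversity at equal cell input and read depth.

Should you want a line later, first give spare unsorted cells a division dye and five days of stimulation, staining CD11a at harvest to see whether revertants divide. For the repertoire comparison, leave out the beads and sequence the uncultured fractions.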